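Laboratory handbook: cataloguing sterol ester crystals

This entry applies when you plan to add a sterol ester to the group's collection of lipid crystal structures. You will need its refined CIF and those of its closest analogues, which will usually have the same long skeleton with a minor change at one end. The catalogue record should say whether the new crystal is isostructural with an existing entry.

The routine below is serviceable for chalcones. Its performance on sterol esters, including whether 30 molecules are enough, is not established, so never omit the viewing.

1. Run default XPac on equivalent skeleton atoms, and check that any 3-D match takes in every molecule. Alternate molecules alone can earn that description.
2. Overlay 20 molecules in Mercury, permitting molecular differences, at 20% for distances and 20° for angles. The preset 15 can match within one double layer of long molecules even when the stacking differs.
3. Look for superposition outside the double layer, moving to 30 molecules if the cluster doesn't extend there. Only molecules outside it test the stacking.
4. Review marginal results, because unsuitable cutoffs can create or spoil a match. Compare cells in the same setting and examine doubled axes, which may signal a partial match.
5. Enter "isostructural" when step 1 passes and the overlay is complete beyond a double layer. Record atoms, tolerances, number matched and root-mean-square deviation so others can repeat it. For clear differences, enter only the common layer or subset.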